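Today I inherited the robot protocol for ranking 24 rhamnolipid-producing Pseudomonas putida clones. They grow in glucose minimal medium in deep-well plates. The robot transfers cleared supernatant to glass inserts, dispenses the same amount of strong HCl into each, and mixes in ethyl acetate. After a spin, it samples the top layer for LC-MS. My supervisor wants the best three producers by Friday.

A fixed acid dose worries me, because the cultures may finish at different pH values. Wells that land too low or too high can develop an interphase, probably protein, that holds product below the needle. Losses of around half would easily scramble my ranking.

I'll reserve some of each supernatant and titrate a spare portion to find the dose giving pH 3.0. Overshoots get NaOH before any solvent. Then I'll add 100 µL ethyl acetate per 500 µL sample, seal, shake for 30 minutes at room temperature and centrifuge. I need to lift out the inserts to see the boundaries and measure both volumes.

Concentration times volume gives me the starting mass S, aqueous mass A and organic mass O. The figure that validates the extraction is O/S. Removal, (S − A)/S, can approach 100% even in a bad well.

Support for pH 3 is limited to one culture system, so I'll first run pooled supernatant at pH 2, 3, 4 and 5 in triplicate. The setting with the highest O/S and least interphase goes into the script.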